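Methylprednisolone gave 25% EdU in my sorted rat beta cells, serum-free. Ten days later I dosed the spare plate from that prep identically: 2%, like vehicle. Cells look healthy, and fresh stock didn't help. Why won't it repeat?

Most likely the spare plate was dosed too late. It had ten more days in culture before its first dose, and sorted adult rat beta cells kept serum-free can lose their proliferative response to glucocorticoids by about day 6 while still looking healthy. Fresh stock failing too makes the drug an unlikely culprit.

Next, consider how that plate was kept. Missed feeds, evaporation or a maintenance medium with less glucose could blunt the response, so feed every two to three days and keep glucose at the level that worked. Failed EdU detection is less likely if the few positive nuclei are bright, but fresh click reagents and a well of dividing cells will settle that.

The exact window may vary between labs, so split your next prep and start one set on day 1 and another ten days later. Give each its own vehicle, with identical drug exposure and EdU windows. An early response with a flat late one confirms an effect of culture age. If both fail, check dose and compare donor age, density and matrix with the first prep, since the 25% still needs an independent repeat.

In practice, I'd dose every plate on day 1, or by day 3 at the latest, and stagger the fixation dates. If you need a late endpoint, keep renewing the drug with each feed and add EdU for the final 72 hours, since early, continuous treatment keeps recruiting cells for about two weeks. Adding serum or replating might rescue the spare plate, but I wouldn't count on it.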